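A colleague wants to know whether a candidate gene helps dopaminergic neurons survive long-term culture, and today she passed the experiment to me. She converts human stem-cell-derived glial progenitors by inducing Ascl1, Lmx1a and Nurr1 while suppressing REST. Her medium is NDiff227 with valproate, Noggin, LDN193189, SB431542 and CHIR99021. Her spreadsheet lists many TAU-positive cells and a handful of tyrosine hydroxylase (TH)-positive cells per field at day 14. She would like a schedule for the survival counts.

With only a handful of TH-positive cells at baseline, counting noise could bury a survival effect. Extra fields would help, but I can gain more by fixing the medium. Her recipe makes neurons from glial progenitors while leaving very few TH-positive. CHIR99021 is useful in fibroblasts and counterproductive here, and the base needs replacing as well.

I'll start doxycycline at 2 µg/mL one day after transduction and never withdraw it. On day 3, I'll replace glial medium with B27/Neurobasal containing GDNF at 2 ng/mL, NT-3 at 10 ng/mL, LM22A-4 at 2 µM and dibutyryl-cAMP at 0.5 mM. None of her five additives goes in, even briefly.

I expect something like ten times the TH efficiency. That expectation has little replication behind it, so I'll run her recipe alongside in separate batches, scoring TH per well and relative to TAU on day 14, with DDC as confirmation.

Then I'll schedule weekly counts from that baseline. I'll track absolute TH numbers, plus Ki67 and GFAP, because dividing glia could shrink the TH percentage without any neurons dying.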